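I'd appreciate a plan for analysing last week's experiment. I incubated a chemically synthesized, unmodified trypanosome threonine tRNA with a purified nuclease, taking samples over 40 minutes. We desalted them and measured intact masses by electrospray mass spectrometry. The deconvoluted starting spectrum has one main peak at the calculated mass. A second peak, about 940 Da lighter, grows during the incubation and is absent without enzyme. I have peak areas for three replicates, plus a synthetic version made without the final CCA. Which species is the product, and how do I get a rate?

Take the lighter peak as the shortened tRNA and analyse the series in the usual way.

Assigning these two forms can go wrong when the evidence is position on a gel. Native threonine tRNA from starved Trypanosoma brucei runs more slowly on 8% polyacrylamide with 7 M urea after losing its tail, possibly because of folding. You have measured mass, however, and folding does not change mass. There is no band order to establish, so you do not need splint ligation or enzymatic repair.

1. Check the mass difference. Two cytidine nucleotide residues at about 305.2 Da each and one adenosine nucleotide residue at about 329.2 Da total 939.6 Da. This matches removal of CCA with a 3′ hydroxyl left behind. Your tailless synthetic RNA should give the same mass as the product.

2. Look for intermediates about 329 and 634 Da below the starting peak. These correspond to loss of one and two nucleotides. Record them separately if they are present.

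3. Integrate every spectrum with the same deconvolution settings, treating sodium and potassium adducts consistently for each species.

4. Mix your two synthetic RNAs in known proportions and measure them. Their responses should be similar, but use these mixtures to correct the areas if they differ.

5. At each time, divide the corrected tailless area by the sum of the intact, intermediate and tailless areas. This is the fraction that has lost the whole tail.

6. Multiply that fraction by the starting tRNA concentration and plot it against time. Fit the early linear portion, ideally before more than about a tenth of the substrate is consumed. Take earlier samples if the reaction is too fast for that.

Fit each replicate separately, then report the mean rate and its spread, together with the enzyme and substrate concentrations and the no-enzyme control.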